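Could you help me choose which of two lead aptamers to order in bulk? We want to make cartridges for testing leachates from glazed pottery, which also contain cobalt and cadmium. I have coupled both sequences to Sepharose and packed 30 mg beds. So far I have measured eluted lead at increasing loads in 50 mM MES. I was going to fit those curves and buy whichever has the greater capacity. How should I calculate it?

Collect new curves before ordering. In MES alone, lead also sticks to DNA that has no recognition site, so your winner might simply offer more background binding, which would catch cobalt and cadmium too.

1. Pack a third bed with poly-T. A scrambled guanine-rich sequence is a poor control because it keeps adjacent guanines.
2. Switch to 5 mM MgCl₂, pH 6.0, which suppresses the background. This change matters most. Equilibrate, apply 1 mL of sample and wash with 5 mL, keeping these solutions at 4 °C. Recheck the pH after spiking.
3. Release the metals at room temperature with three 250 µL portions of 1 mM EDTA, pH 6.0, pausing seven minutes for each.
4. Begin with 30 ng of each metal and assay all fractions. Continue once the aptamers return around 80% of the lead, poly-T returns around 10%, and cobalt and cadmium mostly wash out.
5. Raise the lead load until percentage recovery drops. Usable capacity is the largest load before that drop, probably a few hundred nanograms.

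Buy the higher-capacity sequence among those that pass step 4, after confirming its performance in spiked leachate, whose acid and salts may change retention.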